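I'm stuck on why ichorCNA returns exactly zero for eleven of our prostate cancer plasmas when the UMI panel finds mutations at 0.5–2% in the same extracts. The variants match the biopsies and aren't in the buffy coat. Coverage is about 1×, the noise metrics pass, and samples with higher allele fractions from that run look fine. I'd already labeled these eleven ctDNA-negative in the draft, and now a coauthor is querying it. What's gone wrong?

Nothing has gone wrong with the assay, but the label needs changing. These eleven are ctDNA-positive, at levels around or below what ichorCNA can detect. For a clonal heterozygous mutation in a diploid region, tumor fraction is about twice the allele fraction, so yours are roughly 1–4%. ichorCNA's usual limit is about 3%, and worse for tumors with few copy number changes. A zero just means that the best-fitting model found no convincing gains or losses.

In the draft, I'd write "ctDNA detected by targeted sequencing; below the detection limit of low-pass WGS." Report the panel allele fractions, avoid treating the zeros as measurements, and redo any analysis that compared positive with negative patients.

If you want to try recovering the highest few, rerun with normal fraction starting values of 0.95, 0.99, 0.995 and 0.999, ploidy fixed at 2, maximum copy number 3, subclonal states off and autosomes only. Use a panel of normals prepared the same way, and process separate healthy donors alongside to see the background. Include patient samples known to have very low burden too, since donors alone can understate it. Trust a low estimate only if it clears that background and its segments make sense, ideally matching the biopsy. Selecting 90–150 bp fragments computationally can also help, though the enriched estimate won't be comparable with your others.

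Your coauthor's query doesn't call for more sequencing, since the panel already answers it.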